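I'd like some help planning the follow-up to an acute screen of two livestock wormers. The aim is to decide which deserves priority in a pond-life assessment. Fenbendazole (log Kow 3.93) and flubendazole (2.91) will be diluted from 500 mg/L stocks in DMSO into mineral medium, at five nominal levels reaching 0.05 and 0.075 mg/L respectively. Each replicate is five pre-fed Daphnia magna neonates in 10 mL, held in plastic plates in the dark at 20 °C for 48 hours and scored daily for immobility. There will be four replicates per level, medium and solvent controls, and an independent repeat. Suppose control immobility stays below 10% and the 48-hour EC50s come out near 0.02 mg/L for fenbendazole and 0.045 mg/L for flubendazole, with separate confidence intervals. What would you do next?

On those results, fenbendazole is a little over twice as potent and would go first.

These are nominal concentrations, though, so could losses to the plastic or breakdown have produced that order? To erase the gap, flubendazole exposure would have to fall by more than half while fenbendazole stayed intact. Sorption should work the other way. Fenbendazole is about ten times more lipophilic, so it should lose more to the wells, making its true EC50 lower and its lead wider. Neither drug is likely to break down much over two days in dark mineral medium at 20 °C.

The ranking holds, so I would take fenbendazole into a 21-day Daphnia reproduction test, spanning roughly 0.0006 to 0.01 mg/L, with regular renewal and the usual measured concentrations. Add a sediment dweller such as Chironomus, since the drug will tend to partition there, and compare the no-effect levels with predicted pond concentrations from local use and runoff. Flubendazole is also very toxic to Daphnia and stays second in line, with fenbendazole taking priority.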